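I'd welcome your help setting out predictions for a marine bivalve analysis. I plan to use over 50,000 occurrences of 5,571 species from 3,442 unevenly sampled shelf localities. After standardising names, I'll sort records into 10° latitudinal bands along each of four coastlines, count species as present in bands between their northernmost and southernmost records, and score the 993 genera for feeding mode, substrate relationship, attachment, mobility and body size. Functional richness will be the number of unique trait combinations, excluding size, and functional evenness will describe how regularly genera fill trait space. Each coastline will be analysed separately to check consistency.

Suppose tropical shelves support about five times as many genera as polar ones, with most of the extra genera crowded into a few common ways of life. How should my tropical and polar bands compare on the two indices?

Functional richness rises only when a genus adds a new trait combination, whereas evenness falls when genera pile into a few combinations. Filling ranges could place species in bands where they are absent, but shelf ranges are mostly continuous at 10° resolution along one coastline, and filling never extends their recorded limits. Occasional false presences would mostly join combinations already occupied, doing little against a fivefold contrast.

Your tropical bands should therefore have higher functional richness, by much less than fivefold, and lower functional evenness. Polar bands should hold fewer ways of life, with genera spread more evenly among them, and the direction should be consistent across coastlines.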